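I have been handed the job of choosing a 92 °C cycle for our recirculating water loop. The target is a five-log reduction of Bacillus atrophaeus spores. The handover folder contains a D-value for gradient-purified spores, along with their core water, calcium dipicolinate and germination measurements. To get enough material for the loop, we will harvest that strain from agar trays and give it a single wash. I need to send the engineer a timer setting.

Ordinarily I would multiply the filed D-value by five, but that number describes much cleaner spores than we will use. Lightly washed spores die more slowly in wet heat, and growth on agar makes the difference larger. Repeating the folder's three other assays would not reassure me, since all can stay constant while purification lowers resistance. I have no valid fudge factor either. Above all, I need a curve for our single-wash material.

First I will write down exactly how it is made, including the trays, the wash and any sonication or preheating. I will look for debris, clumps, vegetative cells and germinated spores, then spin down a sample at an OD600 of 50 and estimate supernatant protein at 280 nm. My rough landmarks are 0.3–0.8 mg/mL for crude material, 0.1–0.2 for repeatedly washed material and less than 0.01 after a gradient. That tells me about purity only.

Does the effect hold for B. atrophaeus? I cannot be sure, because the evidence is sparse and comes mostly from dense suspensions of B. subtilis and B. cereus. I can check by halving two independent harvests and purifying one half of each. Counts, refrigeration and preheating must match, or I will not know what caused any gap. Simply dispersing clumps would not settle it.

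Next I will heat the fractions in loop water at 92 °C, plate timed samples and graph log10(N/N0). I want the time at which each curve reaches −5. Only if it is straight that far will I use D = −1/slope and multiply by five.

The engineer gets the time from the slowest relevant preparation, plus the loop's heating lag and room for batch differences. Before signing off, I will test that preparation at the coldest point, with enough spores to show five logs of killing. If anyone changes the washing, I will measure again.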